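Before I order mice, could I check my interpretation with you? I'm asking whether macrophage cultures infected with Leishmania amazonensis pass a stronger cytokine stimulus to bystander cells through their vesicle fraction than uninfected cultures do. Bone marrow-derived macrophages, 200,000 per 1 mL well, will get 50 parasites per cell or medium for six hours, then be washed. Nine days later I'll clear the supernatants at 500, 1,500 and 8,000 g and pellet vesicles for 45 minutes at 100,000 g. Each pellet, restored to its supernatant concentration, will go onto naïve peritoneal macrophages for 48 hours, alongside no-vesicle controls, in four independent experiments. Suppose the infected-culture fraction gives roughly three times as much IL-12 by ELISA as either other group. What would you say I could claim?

Your ELISA responds to IL-12 in the well, whichever cells made it, so I would first ask whether you could be transferring the signal with the pellet. Free cytokine doesn't appreciably sediment in that spin, and a residual 20 to 50 µL per mL would carry over only roughly 2 to 5%. Macrophages infected with L. amazonensis are also poor IL-12 producers, so carryover is unlikely to explain a threefold rise. Assaying some resuspended fraction alone would confirm that cheaply.

Whole parasites are another possible passenger, but they are micron-sized and should be removed by your three clearing spins. A few survivors would be weak IL-12 inducers. If the fraction carried no extra stimulus, I would expect the infected and uninfected groups to look alike.

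Infected cultures might also release more vesicles, so restoring the original concentration could deliver unequal doses. That could account for the whole difference, but it wouldn't undermine your answer. You are asking what the cultures pass on, and releasing more material is one way of passing on a stronger stimulus.

You could therefore claim that, per equal volume of conditioned medium, the 100,000 g vesicle fraction from infected cultures elicits about three times as much IL-12 from naïve macrophages as the uninfected fraction, which is comparable to no vesicles. Specify whether the kit measures p40 or p70. Leave open whether the cause is vesicle number or potency, and whether the active material comes from host or parasite. The design fits your question, so I would order the mice.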